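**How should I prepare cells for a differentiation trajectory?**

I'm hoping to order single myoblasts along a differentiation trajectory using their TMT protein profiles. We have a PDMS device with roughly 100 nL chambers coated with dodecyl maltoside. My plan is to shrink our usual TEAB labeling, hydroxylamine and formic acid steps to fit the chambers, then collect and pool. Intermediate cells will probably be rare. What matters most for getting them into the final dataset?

**Best answer:** Swap the hydroxylamine for a one-hour Tris quench before any formic acid goes in. The sequence you propose is fine in a tube, but in PDMS it generates bubbles and leaves the channels darker. A bubble can dislodge a digest or plug its route out, and no trajectory algorithm can recover a rare cell that never reaches the instrument.

For your chambers, run the TMT reaction for 60 minutes in 100 mM TEAB containing 10% acetonitrile. Follow with 20 nL of Tris at 200 mM (that is the concentration of the solution you add). Leave it another 60 minutes, since reagents can mix slowly on a chip. Finish with enough 10% formic acid to reach 5%, and warm to 40 °C for 55 minutes.

The gas might come from acid breaking down hydroxylamine, though that is only a possible explanation. Someone may also suggest dropping TEAB because bicarbonate fizzes in acid. However, Tris prevents the bubbles and darkening with TEAB still in the chamber, so stick with your buffer and change the quencher.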